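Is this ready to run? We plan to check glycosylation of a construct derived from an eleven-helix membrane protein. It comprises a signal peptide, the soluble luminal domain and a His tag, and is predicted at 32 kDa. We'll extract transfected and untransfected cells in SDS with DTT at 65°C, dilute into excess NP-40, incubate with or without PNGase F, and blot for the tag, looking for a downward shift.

The familiar concern is that SDS inhibits PNGase F, but your excess NP-40 takes care of it.

I also considered the heating, because rough treatment before detection can produce new forms that get attributed to the cells. With the full-length protein, that would matter. Direct SDS extraction at 65°C can turn most of a multipass protein into an aggregate about 25% above the monomer, which impersonates a glycoform while the real one runs below prediction. You would then need a cold, mild, unheated preparation for comparison.

Both effects, however, depend on hydrophobic transmembrane helices, and your construct contains none. It should behave as an ordinary soluble protein in SDS, so go ahead as written. Identify the band specific to transfected cells, and take a drop after PNGase F, relative to the undigested lane, as evidence of N-linked glycans.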